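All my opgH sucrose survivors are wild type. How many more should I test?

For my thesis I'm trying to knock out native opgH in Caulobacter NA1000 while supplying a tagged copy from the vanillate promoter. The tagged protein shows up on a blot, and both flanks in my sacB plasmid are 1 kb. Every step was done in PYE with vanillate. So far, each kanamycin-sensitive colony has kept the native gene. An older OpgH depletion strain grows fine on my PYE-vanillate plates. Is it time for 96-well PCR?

Hold off on the big screen and rebuild in M2G with vanillate. OpgH depletion strains can be impossible to recover in PYE and yet look perfectly healthy on it once they exist, so your older strain cannot vouch for those plates.

Matched flanks predict about half deletions, but your real yield may be almost nothing. With a true frequency f, you draw a blank in n independent colonies with probability (1−f)^n. Just 24 blanks argue that f is under about 12%.

Start over from the transformation. For plates, autoclave water and agar (1.5% final), cool, and bring to 0.3% glucose, 10 µM FeSO4-EDTA, 0.5 mM each of MgSO4 and CaCl2, 9.3 mM NH4Cl, 3.9 mM KH2PO4 and 6.1 mM Na2HPO4. Make matching liquid medium too.

The crucial part is staying in M2G with 0.5 mM vanillate all the way through recovery, kanamycin selection, nonselective outgrowth, sucrose plating and patching. Any of them could be the bottleneck. Incubate at 30°C and expect each round of plates to take three to five days. Never drop the inducer, as neither minimal medium nor sucrose keeps depleted cells alive.

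Next, run PCR on about 24 sucrose-resistant, kanamycin-sensitive colonies, priming outside your flanks. If you still get nothing, recheck the medium and ask whether the tagged protein actually complements, which a blot cannot tell you.

Test any hits by spotting dilutions with and without vanillate, and look at the cells. They should be ordinary when induced and develop a bulge by the stalked pole roughly five hours after washout in PYE. From then on PYE with vanillate is fine, until you want to introduce something else.

This advice rests on qualitative experience. PYE is dilute and periplasmic glucans protect cells at low osmolarity, but nutrients or growth rate could also explain it, so simply salting your PYE is a gamble. Splitting one transformation between the two media would let you see the difference for yourself.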